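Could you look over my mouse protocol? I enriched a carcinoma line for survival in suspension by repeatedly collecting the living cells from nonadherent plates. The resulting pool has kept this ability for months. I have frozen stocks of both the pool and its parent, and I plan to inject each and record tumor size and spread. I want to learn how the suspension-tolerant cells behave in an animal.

Plan to identify which cells grow. Your pool can keep its trait for months while harboring many parental-like cells, and these could produce nearly every lesion. Before injecting, find a heritable marker that separates the populations, using DNA-content flow cytometry or copy-number profiling. Measure the selected cells' share of the injected batch. Then save unfixed tissue and measure their share of the human tumor cells in each tumor and metastasis, excluding mouse stroma. Compare each value with the starting share, and credit growth and spread only to the populations you recover.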